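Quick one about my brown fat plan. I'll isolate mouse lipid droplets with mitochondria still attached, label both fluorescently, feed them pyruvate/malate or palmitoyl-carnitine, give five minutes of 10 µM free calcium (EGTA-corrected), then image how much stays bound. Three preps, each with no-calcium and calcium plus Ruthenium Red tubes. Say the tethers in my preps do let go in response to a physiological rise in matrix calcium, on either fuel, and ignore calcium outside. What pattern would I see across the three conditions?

Given your premise, the outcome depends on whether calcium reaches the matrix in five minutes. The concern particular to brown fat is UCP1. Without a purine nucleotide such as GDP, and with fatty acids coming off the droplets, these mitochondria will be substantially uncoupled, which weakens the driving force for uptake.

To abolish your effect, though, that would have to prevent even a physiological rise, to roughly a micromolar. You are holding the outside at 10 µM, enough to open the uniporter, and fuelled mitochondria keep some potential even with UCP1 active. As a rough guide, just 60 mV favours a hundredfold accumulation of a divalent ion at equilibrium. Uncoupling should therefore slow loading and reduce capacity, but probably won't prevent the small rise you need. About 1 mM GDP and some fatty-acid-free BSA would give you more margin, and malate should accompany the palmitoyl-carnitine to sustain its oxidation.

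The opposite concern is that sustained 10 µM calcium could overload some mitochondria and cause swelling. That would matter if you were using this experiment to prove physiological release, but your tethers would already have let go on the way up, so it wouldn't reverse the pattern.

I would expect high droplet coverage without calcium, lower coverage with calcium, and coverage at or near the no-calcium level with calcium plus Ruthenium Red, on both fuels. The size of the drop may differ between fuels and can't be predicted from this. Add the Ruthenium Red before the calcium so that uptake is blocked from the start.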